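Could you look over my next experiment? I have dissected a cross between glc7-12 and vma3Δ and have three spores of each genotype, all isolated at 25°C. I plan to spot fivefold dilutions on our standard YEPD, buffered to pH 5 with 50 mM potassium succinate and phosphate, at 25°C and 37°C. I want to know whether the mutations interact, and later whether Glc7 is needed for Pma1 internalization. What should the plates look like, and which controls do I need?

The pH 5 buffer in your plates changes the prediction, because this medium suppresses glc7-12. Although GLC7 is essential, expect clear growth of the single mutant at 37°C, possibly with smaller colonies than wild type. The double mutant should resemble vma3Δ at 25°C and grow very poorly at 37°C. This helps you, since a single mutant that could not grow would conceal any further defect.

1. Find out what restricts your strain. Spot glc7-12 and wild type on buffered and unbuffered YEPD at both temperatures. If the mutant grows at 37°C only with buffer, it is suppressed. If it grows on both media, verify the genotype and incubator. Give this step priority, because the evidence is qualitative and your background may differ.
2. Put all four genotypes together on each pH 5 plate, using all your independent spores. Confirm that the vma3Δ isolates grow poorly at pH 7.5.
3. Express fitness relative to wild type on the same plate, and multiply the two single mutant values. A double mutant consistently below that product indicates a negative interaction. Do not substitute a glc7-12 value from unbuffered medium, which would push the expectation at 37°C toward zero.
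4. Assay Pma1 directly, because growth does not show that every Glc7 function has recovered. Shift the double mutant and vma3Δ in parallel to 37°C for two hours in pH 5 medium, then measure Pma1 ubiquitination and surface localization. If Glc7 is required, the double mutant should lose ubiquitination and retain more Pma1 at the surface. Check FM 4-64 uptake to exclude a general block in endocytosis.

When you write this up, attribute the suppression to the buffered medium. Its mechanism is unknown, and potassium or osmotic effects could contribute. To test acidity itself, vary the pH while holding the salt concentration constant.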